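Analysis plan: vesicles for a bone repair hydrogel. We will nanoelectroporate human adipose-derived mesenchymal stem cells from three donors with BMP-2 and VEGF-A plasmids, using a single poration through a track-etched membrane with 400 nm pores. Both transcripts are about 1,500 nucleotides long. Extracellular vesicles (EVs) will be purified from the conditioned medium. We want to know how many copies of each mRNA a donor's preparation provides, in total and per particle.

The usual approach is to allow a day for expression and export, or to harvest when cellular expression and particle counts look strong, but this dilutes the loaded vesicles with poorly loaded ones. In these cells, EV mRNA peaks about 8 h after poration and then falls rapidly. Cellular mRNA stays high beyond a day, so it gives no warning of the fall. Particle release peaks later, at about 12 h, and surges even without plasmid, so it does not demonstrate loading either.

Each donor's culture will therefore be handled as follows.

1. Record the end of poration as time zero. Immediately place the cells in α-MEM with 2% exosome-depleted FBS at 37 °C.
2. Leave that medium in place. Discarding it after a recovery period would throw away the early vesicles.
3. Collect all of it at 16 h. This interval covers both the cargo and release peaks and yields EVs that produce protein in recipient cells, although it is not a proven optimum.
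4. Clear the medium at 2000×g for 30 min.
5. Purify the EVs by tangential flow filtration followed by size exclusion at 4 °C.
6. Count the particles, and quantify each transcript in DNase-treated EV RNA by RT-qPCR against a standard curve. Include a reaction without reverse transcriptase to reveal residual plasmid.
7. Scale the measured copies to the whole preparation to obtain total yield, then divide by total particles to obtain average loading. Report both values for each transcript and donor.

Donors will be compared on these EV measurements, and no collection will be extended because the cells are still expressing or secreting strongly. All three cultures will be porated at 17:00 and harvested at 09:00 the next morning.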